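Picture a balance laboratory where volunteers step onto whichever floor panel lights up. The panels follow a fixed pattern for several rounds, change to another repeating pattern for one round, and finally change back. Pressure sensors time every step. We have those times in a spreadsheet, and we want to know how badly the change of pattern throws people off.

Comparing whole rounds will probably give you too small an answer. People start accommodating a new pattern within two or three repetitions, and take similarly long to settle back, so your test round gets faster and your reference slower. Plot each repetition's median correct step time. For initial cost, subtract the end-of-practice median from the median of the first two changed repetitions. Measure subsequent speeding as adaptation, and treat the return round separately as recovery. That timing is borrowed from limited gaze data, so see whether your curve supports it.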